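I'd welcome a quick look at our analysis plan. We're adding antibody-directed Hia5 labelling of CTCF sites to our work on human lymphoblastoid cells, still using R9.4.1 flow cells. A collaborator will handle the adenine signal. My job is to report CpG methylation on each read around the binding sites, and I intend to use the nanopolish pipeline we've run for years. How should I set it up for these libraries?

Keep it as it is. The serious loss of single-read CpG accuracy after Hia5 labelling in vitro affects Megalodon's all-context model. You're using nanopolish, which loses little on such R9.4.1 reads even though it has no 6mA model, so you need no replacement.

Index the raw signal, align the reads and run call-methylation as usual. Report log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated, leaving the others uncalled. Expect a slight dip in accuracy, and send your collaborator the calls with their read IDs.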